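Glycerol in a starter culture can spoil a later test of growth on glycerol. Evolved bacteria whose key mutation has been undone ought to fail that test, but new compensating mutants probably multiply in the starter. Their growth makes the original mutation seem unnecessary.

Something similar troubles cells that constantly express a base editor, an enzyme that rewrites DNA letters. Editing can appear to decline after about three weeks, possibly because the editor is harmful and less active cells overtake the rest. In both, I see time in culture apparently rewarding an escape from the intended state.

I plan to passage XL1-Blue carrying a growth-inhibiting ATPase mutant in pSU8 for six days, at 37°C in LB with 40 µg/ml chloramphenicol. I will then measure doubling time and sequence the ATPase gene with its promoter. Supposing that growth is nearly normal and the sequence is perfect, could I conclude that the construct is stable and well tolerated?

I would be judging a costly construct by the descendants that did best, and those are the likeliest to have changed. The ATPase matches the undone mutation or the editor, and the drug, like glycerol, rewards a workaround. I could therefore underestimate the harm and wrongly declare stability. One difference matters: resequencing the gene under study can expose the glycerol escapers, but would miss mine.

In pSU8 with a difficult insert, this dose, and even 25 µg/ml, can select host IS10 between the cat promoter and coding sequence. Resistance probably rises. The backbone becomes 1.3 kb longer, and the insert still reads perfectly.

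So I couldn't draw that conclusion. I'll use about 10 µg/ml from transformation onwards, verify that it inhibits the empty host, and measure fresh transformants too. Since mild selection only reduces the risk, I'll size starting and final backbones using enzymes with no site in IS10. Any enlargement will call for PCR and sequencing across the cat promoter, then a restart from an unaffected clone.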